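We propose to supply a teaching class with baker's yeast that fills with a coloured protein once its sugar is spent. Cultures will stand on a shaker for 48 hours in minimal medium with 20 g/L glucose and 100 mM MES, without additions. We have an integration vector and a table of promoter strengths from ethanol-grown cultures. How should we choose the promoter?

Most reviewers would worry about acidification, but your MES buffer addresses that. My concern is that the available measurements describe cells raised differently from yours. A physiological state can outlast whatever produced it. Acinetobacter bacteria from unshaken starters, for instance, build more biofilm than shaken ones diluted to the same density, probably because they arrive primed to attach.

Your yeast will reach ethanol by exhausting glucose, which the table's cells never did. The table will probably steer you to ADH2, and the class could receive pale pellets.

Strength on ethanol does not predict expression after this shift. Expect ADH2 to deliver about a thirtieth as much, though the evidence is limited and the explanation unsettled. Start with SSA1, which rises across the shift and peaks near 48 hours. HXT7 peaks near 24 and would suit a one-day practical. Integrate each ahead of GFP at the same locus, with ADH2 for comparison, and sample your actual medium from early growth to harvest. Choose for low early signal and high signal at 48 hours.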